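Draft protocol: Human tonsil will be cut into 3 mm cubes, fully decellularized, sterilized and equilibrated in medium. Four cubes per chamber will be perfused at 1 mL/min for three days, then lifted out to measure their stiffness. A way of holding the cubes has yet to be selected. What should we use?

Comments: Tonsil invites concern about oral bacteria, but these pieces will be sterilized. Porous tissue under flow also raises the prospect of losing whatever lies loose inside it. Living tonsil sheds lymphocytes in collagen sponges, probably because they are poorly tethered, and needs 0.5% agarose for better retention and viability.

That problem requires resident cells, however, and decellularization removes them. What remains is a connected matrix, with no lymphocytes to retain or keep alive, so the standard mount will serve.

1. Sandwich the four cubes between collagen sponges.
2. Place the sandwich between the adaptors and add 10 mL of medium.
3. Perfuse for three days, then remove the cubes for mechanical testing.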